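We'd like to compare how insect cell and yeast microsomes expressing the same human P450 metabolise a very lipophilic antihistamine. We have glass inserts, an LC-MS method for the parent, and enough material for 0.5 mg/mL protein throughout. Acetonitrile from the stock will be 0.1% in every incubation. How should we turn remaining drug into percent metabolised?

Solvent inhibition would be most people's first concern, but 0.1% acetonitrile is too little to matter much. The harder issue is converting a bulk quantity into an amount of one thing, which inflates it by whatever else contributes. Someone who weighs arginine-rich histone powder as histone H3 makes this error, because the powder can be mostly other histones.

Your bulk quantity includes drug that merely escapes recovery. Should one host's membranes lose more that way, a common baseline could make that host seem the better catalyst.

That's only a suspicion for your hosts, but with tamoxifen, preparations show unexplained background differences of tens of percentage points, even in glass at matched protein. A borrowed control can account for all the apparent metabolism, so don't use one even for a first estimate.

Run each preparation with and without NADPH, including time-zero samples and a microsome-free blank. Add non-expressing host microsomes with NADPH to test host activity. For each preparation, calculate 100 × (parent without NADPH − parent with NADPH) / starting parent. If background rivals that figure, make metabolite formation your readout.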